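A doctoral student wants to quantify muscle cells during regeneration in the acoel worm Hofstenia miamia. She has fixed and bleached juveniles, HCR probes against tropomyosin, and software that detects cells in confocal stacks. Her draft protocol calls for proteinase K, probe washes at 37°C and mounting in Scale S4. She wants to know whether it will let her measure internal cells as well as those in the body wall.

Which pretreatment should she try first?

She should give bleached animals DEEP-Clear S1 for 30 minutes at 37°C. In planarians, it strongly boosts deep staining and cell brightness. Protease mainly aids penetration and cannot improve on S1 when combined with it.

Which later steps need changing?

Room-temperature probe washes yield around three times the signal. Scale S4 eliminates HCR fluorescence, so she should substitute ProLong Glass.

Can she assume this works in acoels?

No, that is untested. She should compare individual deep sections after S1, digestion and no treatment, and verify specificity with a biological negative.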